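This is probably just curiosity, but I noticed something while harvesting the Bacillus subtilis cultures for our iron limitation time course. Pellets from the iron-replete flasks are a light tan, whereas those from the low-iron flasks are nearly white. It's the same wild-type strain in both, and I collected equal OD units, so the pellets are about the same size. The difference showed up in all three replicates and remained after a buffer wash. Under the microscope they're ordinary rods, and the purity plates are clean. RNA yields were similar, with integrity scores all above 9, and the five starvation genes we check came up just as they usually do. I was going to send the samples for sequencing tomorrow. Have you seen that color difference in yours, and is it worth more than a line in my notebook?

A line in the notebook is enough, and I would send the samples tomorrow. I have no cultures of my own to compare, but paler pellets are what you would expect from iron-limited Bacillus subtilis.

There are a few ordinary reasons for the difference, and they can occur together:

- Iron-starved cells make fewer cytochromes and other heme and iron-sulfur proteins, which contribute to the usual tan color. This is the likeliest explanation, and the color would survive washing.
- Iron-replete cells can carry a little stored or surface-bound ferric iron, which looks yellowish brown.
- Some strains make pulcherrimin, an insoluble reddish brown pigment that needs iron to form.

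You don't need to distinguish between these for the sequencing. The color tracks the treatment in all three replicates, the cultures are pure, the RNA is intact and your starvation genes responded normally, so nothing here suggests a problem.

Note the medium, iron concentration and harvest time with the observation. If you have spare pellets, or at the next harvest, photograph them side by side against white paper, as that makes a handy visual check for later runs. When the data come back, you may well see lower transcript levels for iron-containing enzymes, which would fit the paler cells.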